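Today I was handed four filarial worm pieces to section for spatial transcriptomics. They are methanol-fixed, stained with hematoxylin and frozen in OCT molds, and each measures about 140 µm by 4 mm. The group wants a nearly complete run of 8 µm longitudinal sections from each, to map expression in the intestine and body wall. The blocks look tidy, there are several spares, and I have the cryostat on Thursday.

I can't assume these froze level. Full-length sections number about (diameter − length × tan tilt)/thickness, so one degree halves my seventeen, however well I align the block face.

I'll freeze plain OCT on the chuck, cut it flat, lock the head angle and mark the chuck's rotation. Then I'll free a cold piece from its old OCT, lay it fully against that bed, cover it with chilled OCT and freeze immediately. I'll retract, reseat at the mark and cut. Evidence on RNA safety is thin, so I'll first compare integrity in spares with and without re-embedding.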